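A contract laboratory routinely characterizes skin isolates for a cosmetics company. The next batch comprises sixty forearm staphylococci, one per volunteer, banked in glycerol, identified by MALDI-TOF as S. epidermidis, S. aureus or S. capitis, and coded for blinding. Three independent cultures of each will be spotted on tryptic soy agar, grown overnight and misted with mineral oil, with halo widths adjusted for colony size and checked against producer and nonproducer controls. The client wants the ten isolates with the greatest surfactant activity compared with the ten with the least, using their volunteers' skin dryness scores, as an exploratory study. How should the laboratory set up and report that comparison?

These isolates span three species and are unlikely all to secrete the same molecules. Would two equally active but chemically different surfactants give the same halo? They need not, because the width also depends on how readily each moves away from the colony. Material that stays put could score poorly in all three cultures. Strains of one species may differ in their mixtures too, so adjusting for species would not necessarily remove the bias.

Whether this reorders the batch needs measuring. The laboratory should grow parallel, unmisted spots of every isolate, vortex each in water, equalize the optical densities and compare the diameters of equal drops on Parafilm, including its producer and nonproducer. Wider drops indicate more recoverable activity, and that ranking should supply the top and bottom ten. The report should plot it against the halo ranking and identify disagreements without averaging them, since a small halo with strong spreading suggests retained surfactant. Dryness scores can then be unblinded and presented by species as an exploratory association.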